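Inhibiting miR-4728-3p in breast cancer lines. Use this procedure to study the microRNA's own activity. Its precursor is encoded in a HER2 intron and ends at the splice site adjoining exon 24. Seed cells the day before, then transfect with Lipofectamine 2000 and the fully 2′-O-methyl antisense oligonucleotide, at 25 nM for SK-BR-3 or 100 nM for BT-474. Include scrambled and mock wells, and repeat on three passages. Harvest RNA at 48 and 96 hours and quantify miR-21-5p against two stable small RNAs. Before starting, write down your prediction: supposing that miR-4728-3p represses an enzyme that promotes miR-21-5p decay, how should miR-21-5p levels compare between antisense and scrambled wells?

The intended chain begins when the antisense enters the cytoplasm and occupies miR-4728-3p. The enzyme's mRNA is released from repression, more enzyme accumulates, and miR-21-5p decays faster. Since existing miR-21-5p is fairly stable, the change should take time to appear.

Some oligonucleotide can also reach the nucleus, where its complementary sequence lies at the end of the HER2 intron. It would not recruit RNase H, but it could mask the splice acceptor, reduce functional HER2 and thereby lower miR-21 transcription. The scrambled control would not reveal this. To compete with the intended mechanism, it would have to intercept a substantial share of the abundant HER2 transcripts before splicing. That is possible, particularly at 100 nM, but less assured than binding the mature microRNA. It would also push miR-21-5p in the same direction, so it affects attribution more than the prediction.

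At measurement, tailed or trimmed miR-21 intermediates might still be counted, softening the apparent fall. They would have to accumulate heavily to hide it, which is unlikely for species undergoing decay. The two stable references account for differences in RNA input and cell number.

The prediction is therefore lower miR-21-5p in antisense wells than in scrambled wells in both lines, probably modestly so and more clearly at 96 hours, with mock resembling scrambled. Before crediting the decrease entirely to the microRNA's own activity, confirm that splicing across exon 24 and HER2 protein levels are unchanged.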